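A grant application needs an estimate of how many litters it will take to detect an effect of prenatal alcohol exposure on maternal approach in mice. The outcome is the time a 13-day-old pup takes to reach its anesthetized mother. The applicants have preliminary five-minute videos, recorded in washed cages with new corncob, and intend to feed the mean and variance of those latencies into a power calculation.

The required sample size grows roughly with the variance divided by the square of the expected difference, so consider what produces each. A recorded latency is the delay before moving plus the travel time, capped at 300 seconds. On entirely clean bedding, most pups may freeze even though their mother is present. Their values then collect at the cap, distorting both the variance and the difference. Any difference that survives could reflect fear. A calculation from these videos may therefore size an experiment on freezing.

The likely cause is unfamiliar surroundings, which leads to the following procedure for collecting usable preliminary data.

1. Because the floor must smell familiar, save enough soiled bedding from each litter's own cage for all its trials. Match the collection site and days since cage change.
2. Because a concentrated patch could become a rival destination, mix 30 cc with 100 cc of clean corncob and spread it uniformly over a standard cage.
3. Because distance and chilling affect travel, position the mother consistently, start each pup alone at one end, and keep her and the waiting pups warm. Film from above for five minutes.
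4. Because each pup leaves odors, discard the bedding, clean and dry the cage, and refill it with that litter's mixture.
5. Because support for the recipe is thin, try it on untreated pups from several litters. Adjust the bedding if they freeze. Add time if they move but arrive late, allowing for the longer separation. Then fix the settings.
6. Using zones along the mother's belly and back, score entry, latency, total time in both and mean distance to the nearer one. Score immobility separately.

Now base the power calculation on the new recordings. Treat nonarrivals as censored, since they might have arrived later, and include variation both within and between litters, with several pups tested from each.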